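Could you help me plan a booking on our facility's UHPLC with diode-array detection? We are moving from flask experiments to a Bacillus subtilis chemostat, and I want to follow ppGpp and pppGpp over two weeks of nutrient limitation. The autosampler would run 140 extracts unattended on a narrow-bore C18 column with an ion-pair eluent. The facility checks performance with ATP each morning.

A straight run could show ppGpp falling as though the culture had adapted, when only the column had changed. After a few dozen injections, the peak can divide into a sharp part and a low, easily missed part, even while ATP passes. Divalent metal buildup probably explains this.

Divide the queue into blocks of 20–25. Provided the column tolerates pH 8, program this sequence between blocks: 5% acetonitrile, 50 mM EDTA at pH 8.0, promptly 5% acetonitrile again, the normal organic wash, and ion-pair eluent until retention is constant. Start with 20, 20–30 and 30 mL for the first three, scaled by your column's volume relative to a 150 × 4.6 mm one. The rinses keep EDTA from precipitating.

The timing rests on limited E. coli experience and may differ on your hardware, so adjust it using a ppGpp standard in every tenth position.

Before booking, try extracts spiked with realistic amounts of both compounds. Despite washing, pppGpp may remain invisible. If either fails, reserve a separate strong anion-exchange run for both.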